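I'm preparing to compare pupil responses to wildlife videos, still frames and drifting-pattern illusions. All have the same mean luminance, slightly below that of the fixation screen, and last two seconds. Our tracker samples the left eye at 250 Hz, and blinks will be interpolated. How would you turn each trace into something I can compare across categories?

You are summarising a response that changes course, so the interval you choose matters. Early differences can shrink as the lagging condition recovers. On cut plant stems, for instance, a suppressed bud can catch up once its rival stops, and their final lengths disguise the competition.

Your lagging condition is the illusion. Expect categories to separate around 350–500 ms, with illusions causing a constriction that starts reversing near one second. Cutting that second as light reflex could make them look merely dilating.

Use mean baseline-corrected diameter across the full two seconds for everything. Add a slope fitted over about 400–650 ms, checking those limits in pilot traces, and compare it within observers. To find out whether a negative slope reflects seeing motion or just image properties, include similar patterns that don't drift, and collect motion ratings after recording.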